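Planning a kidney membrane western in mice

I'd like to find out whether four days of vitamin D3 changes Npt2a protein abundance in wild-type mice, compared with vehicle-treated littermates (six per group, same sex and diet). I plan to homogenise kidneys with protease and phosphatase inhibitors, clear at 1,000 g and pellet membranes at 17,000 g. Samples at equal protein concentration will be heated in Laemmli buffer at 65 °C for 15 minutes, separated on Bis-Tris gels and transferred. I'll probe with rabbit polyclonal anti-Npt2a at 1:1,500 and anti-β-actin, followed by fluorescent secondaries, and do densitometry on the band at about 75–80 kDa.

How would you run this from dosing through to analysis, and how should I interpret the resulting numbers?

A mouse kidney of roughly 150 mg should yield a milligram or more of crude membrane protein, against about 20 µg per lane, so material is ample. Npt2a can be removed from the brush border within an hour or so, making four days sufficient, although collection time and feeding need matching.

The antibody could also recognise Npt2c, which runs at a similar size. However, the terminal sequences usually used as immunogens differ substantially, and Npt2a dominates in mice. If Npt2c were roughly a fifth as abundant and bound a tenth as well, it would contribute 2% of the signal, too little to matter. Saturation is more plausible for abundant actin, but a 5–40 µg dilution series will establish a linear load for both proteins.

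Randomise within litters, dose D3 or vehicle at the same time daily, and harvest in alternating order at a fixed interval after the last dose. Collect plasma for calcium, phosphate, PTH and FGF23. Homogenise cold, spin identically, heat as planned and intermix groups on the gel. Quantify the whole broad 75–80 kDa band with local background subtraction, divide by actin, and confirm loading with a total protein stain.

The plan is sound. Scale each mouse to the vehicle mean and report the fold change with its confidence interval. With roughly 20% variation between mice, differences of about 35–40% should be detectable. A ratio of 0.6 means 40% less Npt2a per unit of crude membrane protein, without establishing transport activity or a direct vitamin D action.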